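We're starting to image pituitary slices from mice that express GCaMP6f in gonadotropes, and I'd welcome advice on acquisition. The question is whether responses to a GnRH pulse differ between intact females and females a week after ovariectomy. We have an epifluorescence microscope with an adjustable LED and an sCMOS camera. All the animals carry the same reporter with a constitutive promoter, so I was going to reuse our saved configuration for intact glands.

First give your largest GnRH dose to a trial slice from each group and look for saturated pixels. Sharing a promoter does not ensure equal brightness, because fluorescence also depends on calcium between events. In arcuate kisspeptin neurons, gonadectomy can brighten resting GCaMP6f severalfold with no apparent gain in protein or event frequency. That observation has narrow support and may not extend to gonadotropes, so treat it as a reason to check.

Take a resting image of every slice at one nonsaturating setting, and compare the groups after background subtraction. If a single configuration captures both the weakest signals and the largest peaks, use it. If none does, lock exposure and gain and tune the LED to give matching baseline histograms. A sensible start puts the 90th intensity percentile under roughly 30% of the camera's range.

Measure the power each time, so that you can approximate underlying brightness as (fluorescence − camera offset)/(power × exposure). Check that bleaching is comparable, and report responses as (F − F0)/F0, bearing in mind that higher resting fluorescence, F0, reduces this ratio.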